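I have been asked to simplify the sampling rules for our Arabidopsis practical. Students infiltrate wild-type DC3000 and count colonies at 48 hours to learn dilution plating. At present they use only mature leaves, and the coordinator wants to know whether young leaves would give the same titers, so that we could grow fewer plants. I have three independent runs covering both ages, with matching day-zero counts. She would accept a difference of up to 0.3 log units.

My first thought is whether I need a second strain. I would if I were using these counts to infer equal basal resistance. Wild-type DC3000 can level out an age difference, probably through coronatine's suppression of salicylic acid defenses, while a mutant lacking coronatine multiplies more in young leaves. A claim about underlying resistance therefore calls for infiltrating both.

But the coordinator is asking what titer the wild type reaches. Whatever coronatine does is part of the quantity she wants, so it cannot bias my answer. The counts I have are the right ones.

I will take mean log₁₀ CFU/cm² for young leaves, subtract the mature mean, and calculate a confidence interval that accounts for run. If the whole interval lies between −0.3 and +0.3, students can use either age. Otherwise, the current rule stays.

Leaf-age results differ from lab to lab, so I will also check that our three runs agree with one another. My recommendation will cover growth of this strain under our classroom conditions.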